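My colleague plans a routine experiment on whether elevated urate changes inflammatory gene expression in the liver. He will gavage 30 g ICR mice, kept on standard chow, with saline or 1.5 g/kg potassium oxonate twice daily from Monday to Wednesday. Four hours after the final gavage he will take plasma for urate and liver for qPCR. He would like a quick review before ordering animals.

Oral oxonate is the only thing here meant to raise urate, and at this dose, duration and sampling time it doesn't detectably do so in chow-fed ICR mice. He risks comparing two groups with much the same plasma urate. Residual uricase activity is the probable explanation, but that is unproven, and a peak before four hours remains possible.

I recommend the following revision as one workable route.

1. Give 1.5 g/kg inosine with each oxonate dose. Make a fresh saline suspension containing 300 mg/mL of each and gavage 5 mL/kg, or 150 µL for a 30 g mouse.

2. Use four groups: saline, oxonate, inosine and both. Oxonate alone supplies the background, while inosine alone exposes its own effects on expression.

3. Keep the four-hour collection. Dilute plasma immediately in ice-cold 5% perchloric acid and measure within 24 hours. This handling works, although it hasn't been shown to beat alternatives.

4. Plan around roughly 120 µM. That just reaches the normal human range and is far short of human hyperuricemia.

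5. Measure liver urate as well. The combination raises plasma urate without raising tissue urate, which matters when he interprets the qPCR.

Results are mixed across laboratories, so he should verify the response in his own animals. In male Kunming mice fasted before sampling, 250 mg/kg of oral oxonate daily for seven days does raise serum urate, together with kidney injury. The reason for the contrast is unsettled, and adopting that schedule would mean establishing the rise and examining the kidneys.

If he prefers to avoid inosine, he should first give saline or oxonate for three days with identical feeding and handling, then sample at about one, two, four and eight hours. An adequate rise justifies his original plan, and a short-lived one calls for working within that window. With little or none, he should pilot the combination and move to the four-group design.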